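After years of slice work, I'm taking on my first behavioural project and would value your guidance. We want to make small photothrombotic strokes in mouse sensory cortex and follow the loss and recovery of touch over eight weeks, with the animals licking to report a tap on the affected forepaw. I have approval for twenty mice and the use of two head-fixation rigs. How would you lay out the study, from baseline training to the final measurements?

I'd pilot four mice to establish a lasting deficit, since simple detection can recover within days, then randomise ten to stroke and six to sham.

Implant headplates over cleared skull and map forepaw cortex with intrinsic imaging. Allow three to four weeks of training, with five tap amplitudes, 30% catch trials and masking noise. Require three stable baseline thresholds, and keep each mouse on one rig.

Start with 100 mg/kg intraperitoneal Rose Bengal, followed five minutes later by green light over a 1.5 mm spot for about 15 minutes. Shams get dye alone. Restore free water around surgery.

Test blind on days 3 and 7, then weekly, tracking threshold and false alarms. Include other-paw trials to check motivation and licking. At eight weeks, remap and measure the lesions histologically.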